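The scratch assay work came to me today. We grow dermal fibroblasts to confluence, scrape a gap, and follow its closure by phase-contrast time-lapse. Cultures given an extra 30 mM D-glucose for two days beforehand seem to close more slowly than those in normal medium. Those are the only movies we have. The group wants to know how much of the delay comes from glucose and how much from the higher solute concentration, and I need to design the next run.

My first thought is to add L-glucose and subtract its effect. However, it is a reducing sugar just like D-glucose and can have biological activity. If both slow the cells through shared chemistry, I would count that delay as osmotic. I need sorbitol, which is nonreducing, in the very first run. L-glucose stays in to test whether metabolism matters.

1. I'll divide one batch of medium into four, adding water (W) or an extra 30 mM of D-glucose (D), L-glucose (L) or sorbitol (S). Added volumes and basal glucose will match, and I'll check osmolality.

2. I'll pretreat in parallel for two days, scratch, and measure the area closed at one fixed time. Each independent repeat will contain all four media.

3. I'll partition mean closure as D − W = (S − W) + (L − S) + (D − L), with a confidence interval for each term. Assuming additivity, these represent osmolarity, nonosmotic action common to both glucoses, and action peculiar to D-glucose.

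4. I'll test D against S and L against S directly. Sorbitol failing to differ significantly from water could just reflect noisy scratches.

5. I'll attribute an equal delay in all three solutes to probable osmotic stress. A delay confined to the glucoses favors a sugar effect without metabolism. A delay confined to D-glucose suggests metabolism or stereospecific recognition, and there the inactive L-glucose does argue against osmolarity.

6. If sorbitol is equivocal, I'll bring in a chemically unrelated osmolyte. If I lose the sorbitol wells and both glucoses slow closure, I'll record the cause as unknown and repeat the run.

Evidence that L-glucose mimics glucose covers few readouts, so I won't assume it does here until these wells show it. Even then, a mechanism such as glycation would need a separate experiment.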